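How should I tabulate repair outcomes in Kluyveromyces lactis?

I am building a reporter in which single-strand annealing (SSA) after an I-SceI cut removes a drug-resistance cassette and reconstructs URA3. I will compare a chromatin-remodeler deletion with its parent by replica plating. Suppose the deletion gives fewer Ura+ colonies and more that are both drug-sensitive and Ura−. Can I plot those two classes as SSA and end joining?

Best answer: You need junction sequences first, because a replica only tells you whether cells grew. In the fission yeast remodeler mutant fft3Δ, most or all double negatives from an HO-cut his3+/LEU2 reporter actually contain the SSA product. Plotting them as end joining produces a false pathway switch. That may or may not carry over to K. lactis, but your whole conclusion would rest on this class.

Go back to the nonselective plates and streak out 10–20 double negatives from each strain. Sequence amplicons covering URA3 and the cut site, alongside parental and Ura+ controls. Call SSA when URA3 is reconstructed and the DNA between the repeats is missing. Call end joining only when you can read such a junction, and make no call from a failed amplification.

If the sample is representative, multiply its SSA fraction by that strain's double-negative count and add the result to the colonies already scored as SSA. Allow for uninduced background and put a binomial interval on the fraction. Plot those corrected totals, with unresolved colonies shown as unassigned.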